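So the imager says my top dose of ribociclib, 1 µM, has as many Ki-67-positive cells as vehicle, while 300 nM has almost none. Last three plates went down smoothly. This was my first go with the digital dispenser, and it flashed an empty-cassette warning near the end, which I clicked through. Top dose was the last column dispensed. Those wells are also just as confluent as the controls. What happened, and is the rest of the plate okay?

Your top-dose wells almost certainly got little or no ribociclib. The cassette warned that it was empty near the end, that column was last, and both Ki-67 and confluence look untreated. With three normal plates behind you, I wouldn't look for a biological explanation.

The rest of the plate is probably fine, and the strong response at 300 nM shows that drug reached those wells. Check three things before keeping it:

- Open the dispense report and find when the warning appeared. Treat everything dispensed afterwards as suspect, even if it's marked complete, since the software may only track expected volumes.
- Compare the lower doses with your previous three plates, and look at replicates in dispensing order. A weaker effect in the last few wells would suggest that it began running dry earlier.
- See whether DMSO normalisation or any second compound was due after the warning, because those additions may also be incomplete.

If those look right, keep the other doses and exclude the whole 1 µM column, recording it as a dispensing failure. You can probably still estimate an IC50, since 300 nM is already near full effect, though the bottom plateau will be less well defined. If you can't establish where dispensing failed and the curve has shifted, repeat the plate.

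Next time, load at least the volume the software requests, with a little spare within the cassette's limit, and avoid bubbles. The top dose takes the most stock, so it's where a short fill tends to show. If the warning returns, stop and reload or replace the cassette, then dispense only the missed wells.

Add a few hand-pipetted 1 µM wells to that run as a check. If they arrest and the dispensed ones don't, have someone look over the protocol and dispenser with you.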